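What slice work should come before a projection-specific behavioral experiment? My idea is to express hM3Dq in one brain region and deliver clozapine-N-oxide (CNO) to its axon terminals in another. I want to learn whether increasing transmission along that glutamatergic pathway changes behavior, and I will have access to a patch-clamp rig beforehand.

Use the rig to find out which way transmission moves. Although hM3Dq excites cell bodies, applying CNO to terminals that express it can suppress their output. Evoked currents fall by about a third at rat ventromedial prefrontal inputs to basolateral amygdala principal neurons, in optically stimulated slices at about 25°C in 2 mM calcium. Results are mixed across labs, so check before relying on either direction at your synapse or in vivo.

1. Express channelrhodopsin together with hM3Dq in the source region, and prepare controls with only channelrhodopsin in the same projection. Allow about six weeks.
2. Cut target slices that exclude the source cell bodies.
3. Hold neurons at −70 mV in picrotoxin and adjust the light to evoke submaximal excitatory currents of about 100 pA. Give two pulses 50 ms apart every 30 seconds.
4. After five stable baseline minutes, apply 10 μM CNO and average the final five minutes. Interleave the two groups and keep their timing identical, since a response that fades on its own can look like a drug effect.
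5. Calculate percentage change as 100 × (CNO − baseline)/baseline.
6. Divide the second current by the first. If this paired-pulse ratio climbs while the first current shrinks, that suggests reduced release.
7. If controls also change, repeat with vehicle alone to separate rundown from off-target effects of CNO.

The comparison between groups matters most, because only a rise confined to hM3Dq slices counts as activation.

When transmission drops or stays level, optogenetic terminal stimulation is the first alternative to try, with activation of retrogradely targeted cell bodies as a fallback. Both need validation and may recruit collaterals. In any eventual CNO behavioral experiment, cross receptor expression with drug treatment and measure locomotion.

Commit animals to terminal hM3Dq activation only once you have seen it increase transmission.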